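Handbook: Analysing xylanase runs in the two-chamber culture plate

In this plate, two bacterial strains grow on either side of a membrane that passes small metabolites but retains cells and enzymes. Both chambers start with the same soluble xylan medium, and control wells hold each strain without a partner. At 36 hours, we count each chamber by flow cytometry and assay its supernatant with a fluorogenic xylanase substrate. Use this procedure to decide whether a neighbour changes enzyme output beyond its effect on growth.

1. Record initial rates and confirm that they add in pooled supernatants, allowing for dilution. Totals are misleading if enzymes cooperate or destroy each other.

2. Grow each strain without a partner in this plate to final densities spanning its control and paired counts, keeping xylan and harvest time fixed. This step matters most. Secreted activity can saturate, so multiplying control output per cell by paired counts can invent an interaction, even when a strain merely declines.

3. Fit V(n) = un/(K + n), where u is the ceiling and K is the density n giving half of it. Fit a proportional line as well, because the evidence for saturation comes from other systems.

4. Add the fitted values at paired counts (P) and at control counts (S), weighting by volume if chambers differ. P represents growth effects alone.

5. Compare S with the summed control measurements. This checks the fits and provides a benchmark that may predict equally well.

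6. For observed total O, report P − S and O − P with fitting and counting errors, because population effects and apparent secretion changes can cancel. Treat regulation as an inference, since O − P includes calibration error.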